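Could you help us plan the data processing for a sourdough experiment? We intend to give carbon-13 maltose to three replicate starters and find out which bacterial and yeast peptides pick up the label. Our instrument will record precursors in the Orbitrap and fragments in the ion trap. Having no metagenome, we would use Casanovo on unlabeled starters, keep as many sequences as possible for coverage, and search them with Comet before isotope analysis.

Begin with a much shorter list, limited to predictions above 0.99. With MS-GF+ and mock communities containing labeled E. coli, generous databases let same-mass alternatives beat reference peptides to their spectra. False discovery filtering doesn't undo that, whereas excluding the alternatives beforehand does. There, 0.99 nets roughly 10% more labeled reference peptides than 0.95.

The best cutoff for sourdough, Comet and lower-resolution fragment spectra is unsettled, so build a check into your first run.

1. Make two databases from the unlabeled starters, one above 0.99 and one above 0.95.
2. Search all three labeled replicates afresh against each, holding the spectrum-level false discovery rate at 1%. Filtering one set of hits would overlook spectra that switch sequences.
3. Apply the same isotope analysis to both outputs.
4. Tally labeled peptides that match known bacterial or yeast proteins in two or more replicates.

If the strict database drops more of these peptides than it adds, use 0.95. Otherwise, report your results from 0.99.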